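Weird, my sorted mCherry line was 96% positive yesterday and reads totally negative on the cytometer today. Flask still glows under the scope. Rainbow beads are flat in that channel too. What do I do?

Your cells are almost certainly fine. Flat beads put the problem in the cytometer or its settings, most likely the 561 nm laser. Keep the beads running and check these in order:

1. See whether the laser is on. Look at the other channels it feeds, usually PE and PE-Cy7. If they're all flat, check that it's enabled in the software and at any separate switch, then allow 15 to 30 minutes to warm up. If it won't start, fully restart the instrument and computer.

2. If it's on but all its channels are flat, suspect the laser delay. Air or unstable sheath pressure shifts the timing, so signal disappears while blue laser scatter can look normal. Check the sheath level and tank seal, bleed the filter, prime twice with the tube off if your instrument allows it, and rerun daily QC, which resets the delay on many machines.

3. If only mCherry is flat, check its filters and settings. Someone may have swapped a filter or left a mirror unseated. You typically want a 610/20 bandpass behind a 600 longpass. Compare the voltage with your last good file from this instrument, turn compensation off, and confirm that you haven't selected a similarly named channel on another laser.

Once the bead peaks return to their usual positions, run parental cells and your sorted line, and you should be back near 96%.

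If the beads stay flat, send the core manager the bead plots and QC report, since a failed laser, detector or alignment needs service. Meanwhile, use another cytometer with a 561 nm laser, or the sorter. A 532 nm laser also works, but 488 nm excites mCherry poorly and may undercount positives. Harvested cells will keep for a few hours on ice in buffer with 2% serum, or you can run fresh ones from the flask tomorrow. There's no need to re-sort.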